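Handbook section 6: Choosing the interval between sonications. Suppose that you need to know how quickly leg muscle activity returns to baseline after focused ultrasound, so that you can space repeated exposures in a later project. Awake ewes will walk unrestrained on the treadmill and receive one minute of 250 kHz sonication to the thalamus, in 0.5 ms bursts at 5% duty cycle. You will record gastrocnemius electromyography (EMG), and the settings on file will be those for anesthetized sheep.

1. Acclimate each ewe to mock headgear, but do not treat that as clearance for the filed settings. At 13.7 W/cm² in situ, this pulsing makes most awake ewes shake their heads or move suddenly. A recovery curve recorded then could partly describe an animal calming down.

2. Multiply the free-water spatial-peak pulse-average intensity by 0.256 to estimate the in situ value. This allows for sheep skull at 250 kHz, so 20 W/cm² in water becomes about 5.1 W/cm².

3. Before collecting data, sonicate for about ten seconds and watch. After any reaction, lower the intensity and repeat until she stays undisturbed. This step matters most. Expect to finish near 5 W/cm², but test everyone, because an occasional ewe needs far less.

4. Log the behavior you see without calling it pain. Its cause is unresolved, with scalp sensation and sound both possible.

5. If you add excitatory pulsing, test it separately with five 200 ms sonications, since acceptance of one scheme does not establish acceptance of another.

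6. Record both legs in 30-second segments before, during and after exposure. Randomize on-target, off-target and no-ultrasound sessions, because the effect is small enough to confuse with drift. At tolerated doses, most sheep show a contralateral drop of roughly 5% that clears within two minutes, with step counts unchanged.

7. Do not raise the dose merely to sharpen the curve, as responses show no clear relation to intensity across animals. If more is necessary, film brief, randomized sham, tolerated and original-intensity trials within approved welfare limits. Score them blind to separate dose from handling or habituation, and keep the original intensity only for ewes it leaves undisturbed.

8. Find when contralateral amplitude rejoins the control sessions at each ewe's final dose, and set the interval longer than the slowest of those recoveries.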